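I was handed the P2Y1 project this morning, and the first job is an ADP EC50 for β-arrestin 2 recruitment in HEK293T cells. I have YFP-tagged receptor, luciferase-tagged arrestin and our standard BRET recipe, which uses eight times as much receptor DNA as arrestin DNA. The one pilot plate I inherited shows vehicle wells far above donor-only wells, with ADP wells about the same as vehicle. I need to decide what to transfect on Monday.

That baseline makes me suspect that surplus, spontaneously active P2Y1 already holds the arrestin, so I need much less receptor. I'll fix arrestin at 100 ng per six-well transfection and run receptor from 1,000 ng down to 1 ng in roughly threefold steps, topping up with empty vector. Each level gets vehicle, 10 µM ADP or 10 µM of the inverse agonist MRS2500 for 15 minutes. If only MRS2500 shifts the acceptor/donor ratio, expression is still too high. I'll measure the EC50 where ADP gives the largest repeatable rise over vehicle.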